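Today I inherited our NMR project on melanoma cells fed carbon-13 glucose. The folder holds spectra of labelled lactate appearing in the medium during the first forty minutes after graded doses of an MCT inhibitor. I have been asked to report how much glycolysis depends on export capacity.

I should compare settled rates over 16 hours with measured permeability, tracking intracellular pH throughout. These short runs may precede recovery driven by lactate build-up, and slight drug- or medium-induced acidification could imitate restricted export.

In parallel dye-loaded cells, I'll load lactate, remove it quickly, and divide efflux (initial pH slope times intrinsic buffering capacity) by [H⁺]in[lactate]in. Flux falling proportionally with that permeability, at constant pH, would suggest limitation.

The literature is divided, so I must check. Pancreatic lines recover, breast and osteosarcoma lines sometimes don't, and lactate inhibits mouse T-cell glycolysis.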